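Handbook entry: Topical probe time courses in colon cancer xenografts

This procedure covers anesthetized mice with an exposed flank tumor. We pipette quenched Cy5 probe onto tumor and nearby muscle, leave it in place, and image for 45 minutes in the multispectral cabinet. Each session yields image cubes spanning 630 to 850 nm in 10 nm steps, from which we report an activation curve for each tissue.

1. Record untreated tissue and bare stage, because both contribute background. Keep the settings unchanged afterward.
2. Image probe on skin immediately after application. Intact probe glows, possibly with its own spectrum, and would otherwise count as activation. Avoid tumor, which activates it too quickly.
3. Take the activated reference from tumor at its maximum, near 30 minutes, to capture tissue effects.
4. Subtract matching autofluorescence from both probe references so that they represent probe alone.
5. Unmix all cubes into activated, intact, tissue and stage components with nonnegative weights. Unlike first-frame subtraction, this can follow intact probe as it pools or drains.
6. Sum each region's activated signal and subtract its pre-probe value. Divide by area, and by volume if it varies, to make animals comparable.
7. Verify that activated signal stays low on skin and that inhibitor suppresses it in tumor, since solvent can also shift spectra.
8. Refit without the intact component to gauge its effect, because the accuracy gain is unproven. If the probe spectra are indistinguishable or their weights seesaw, use one dye spectrum, baseline subtraction and an inhibitor control.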